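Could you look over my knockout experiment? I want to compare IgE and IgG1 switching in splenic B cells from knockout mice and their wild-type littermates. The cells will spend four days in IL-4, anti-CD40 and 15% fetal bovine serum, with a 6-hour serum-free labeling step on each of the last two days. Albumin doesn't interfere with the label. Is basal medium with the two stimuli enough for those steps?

Add 2% B-27 to both labeling steps for both genotypes. Fetal bovine serum provides glucocorticoid activity, and two 6-hour gaps in it lower IgE switching in these cells while IgG1 looks almost normal. You would otherwise be comparing genotypes under conditions that depress one of your readouts. B-27 contains corticosterone and restores IgE switching completely. Corticosterone or dexamethasone at 100 ng/mL is the alternative when protein is ruled out. Your label tolerates albumin, so use B-27, keep both stimuli present, and wash every culture back into serum medium after each step.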